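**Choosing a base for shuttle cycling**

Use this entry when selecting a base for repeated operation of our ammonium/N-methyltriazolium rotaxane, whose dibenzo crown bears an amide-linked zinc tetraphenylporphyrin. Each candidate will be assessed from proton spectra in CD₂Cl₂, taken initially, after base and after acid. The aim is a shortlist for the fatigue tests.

1. Expect base to move N–CH₃ roughly half a ppm downfield. This crown reverses the usual direction, so demanding an upfield move would eliminate effective bases.
2. Score the triazolium C–H (about 1.5 ppm downfield), its adjacent CH₂ (0.7 downfield) and the ammonium's flanking CH₂ groups (1.2 upfield). These mainly follow charge and hydrogen bonding and behave normally here, although their reading of ring position lacks independent confirmation.
3. Shortlist bases that produce all three changes and allow acid to roughly undo them, because cycling requires a return trip.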